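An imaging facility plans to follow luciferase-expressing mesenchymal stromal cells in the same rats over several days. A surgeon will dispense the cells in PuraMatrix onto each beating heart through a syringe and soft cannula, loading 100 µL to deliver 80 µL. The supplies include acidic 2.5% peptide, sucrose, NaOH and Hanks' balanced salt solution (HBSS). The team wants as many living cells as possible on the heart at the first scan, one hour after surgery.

**Should the NaOH go into the peptide before the cells do?**

No. Although it seems protective, it creates dense aggregates and raises cell death. Sonication reverses the viability penalty, but the milky product is almost entirely lost from the heart by the first scan. A durable coat probably has to complete its assembly where it lands. Left acidic, the mixture sits at pH 4–5, which these cells generally withstand for an hour.

**What should the syringe contain?**

It should hold a fresh, unneutralized mixture with 0.8–1.0% peptide. Choosing 0.9% requires 100 × 0.9 ÷ 2.5 = 36 µL of sonicated stock. Add 14 µL of 35% sucrose. When the surgeon is ready, gently blend in 1.25 million cells in 50 µL HBSS, load, and dispense in drops.

**Would sticking to an upright slide prove it suitable?**

It would not, because even the neutralized, sonicated material can do that. Verify one-hour retention on a beating heart. This cell line and cannula are untested, so also stain dispensed cells for death at 10 and 60 minutes against saline controls.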